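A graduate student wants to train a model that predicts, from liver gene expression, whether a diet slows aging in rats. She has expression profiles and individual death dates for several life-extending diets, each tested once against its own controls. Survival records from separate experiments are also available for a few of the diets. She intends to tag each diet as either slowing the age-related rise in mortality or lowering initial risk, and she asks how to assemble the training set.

Verify each tag in an independent cohort before training on it.

**Question 1. Why is a highly significant fit insufficient for a tag?**

In the Gompertz model, h(t) = a·exp(bt), a higher baseline a can offset a shallower slope b. Shifts in death timing can therefore reassign the benefit while barely moving the hazard ratio. One cohort's P value ignores differences between cohorts, so her model could learn cohort quirks.

**Question 2. How should she use the additional records?**

She should fit every experiment separately, timing both arms from diet onset. She then compares diet-minus-control slopes through z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and does likewise for log baseline. A tag requires effects of the same sign and similar magnitude. A small z caused by large standard errors establishes little.

**Question 3. What about diets tested only once?**

They remain untagged, although their Cox hazard ratios could serve as an alternative prediction target. Evidence on unstable tags is sparse and comes from mice, so her repeated diets provide a useful check.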